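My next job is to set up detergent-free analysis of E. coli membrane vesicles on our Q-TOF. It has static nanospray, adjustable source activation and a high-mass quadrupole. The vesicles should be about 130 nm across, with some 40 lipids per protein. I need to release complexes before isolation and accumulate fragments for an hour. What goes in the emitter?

The nearest recipes are for artificial membranes of very different make-up. An additive's strength reflects the burden it was chosen to overcome, so copying it might give me surplus power and no protection for a less stable sample.

Synthetic liposomes have up to 1,000 lipids per protein. Mine probably need much less supercharging, but they're crowded enough to aggregate, and I could lose the spray well within the hour.

I'll fit the agent to my ratio, then, and include the glycerol I'd normally remove. On an Orbitrap, it stabilises such vesicles and charges them enough for release. I'll begin with 5% (v/v), 500 mM ammonium acetate and 300 μg/mL protein, in 4–5 μm emitters. Our source may activate differently, so I'll compare with and without glycerol at fixed settings. I want more complexes resolved at minimal collision energy, and a full hour of signal.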